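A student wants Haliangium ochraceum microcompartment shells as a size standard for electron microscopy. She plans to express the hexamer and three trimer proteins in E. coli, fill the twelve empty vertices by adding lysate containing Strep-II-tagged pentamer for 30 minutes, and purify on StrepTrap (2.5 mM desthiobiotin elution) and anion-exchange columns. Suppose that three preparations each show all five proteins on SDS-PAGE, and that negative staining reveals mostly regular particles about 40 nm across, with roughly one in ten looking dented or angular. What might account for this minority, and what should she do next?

I'll start with what the grid does to a hollow particle. A 40 nm shell with a wall roughly 3 nm thick is mostly water, and it adsorbs and dries in stain within minutes. Flattening by a few nanometres or uneven stain filling could easily affect one in ten. An intact icosahedron also looks angular in some orientations.

Could the tag distort the shells? Strep-II weighs about 1 kDa, so sixty copies add roughly 1% to a shell of about 6.5 MDa. A local clash is conceivable, but the pentamers enter a framework that has already assembled. A clash would have to bend that framework and should affect most particles, whereas these are mostly regular and the expected size.

Could capping fall short? Shells at an illustrative 1 mg/mL offer roughly 2 µM vertices. With a few micromolar spare pentamer and a modest assumed association rate of 10,000 per molar per second, filling takes minutes at most, against the thirty allowed. Supply matters more than time, since partly capped shells can still bind StrepTrap. However, these shells keep their shape without pentamers, so vacancies are a weaker explanation than drying.

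I think the minority mostly reflects staining and drying artefacts plus viewing angle, and the preparations are sound. She should go ahead, measure a few hundred intact particles against calibrated magnification, and report the diameter, spread and exclusion rule for that staining protocol. Cryo-EM is only needed if she wants the hydrated diameter; there is no reason to redesign the tag.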